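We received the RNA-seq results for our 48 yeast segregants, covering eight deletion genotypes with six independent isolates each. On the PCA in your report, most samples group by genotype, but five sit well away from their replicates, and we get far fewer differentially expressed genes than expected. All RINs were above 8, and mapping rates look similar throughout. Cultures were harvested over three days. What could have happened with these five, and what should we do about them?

My best bet is that those five aren't the genotypes on their labels, through either mis-scored markers or sample swaps. With six isolates per group, one wrong sample both dilutes the difference and inflates the variance, which would explain your short gene lists.

You can check this today with the existing data. Plot normalized counts for each deleted gene across all 48 samples, then inspect coverage over the deleted regions. Knockouts should have essentially none. An outlier sitting within another genotype's cluster is probably mislabeled, while intermediate expression suggests a mixed culture or a heterozygous diploid. Expression of both a-specific and alpha-specific genes points to a mixture, and loss of haploid genes such as STE4 and FUS3 points to a diploid.

If the genotypes are right, look at culture conditions by coloring the PCA by harvest day, OD and extraction batch. Cultures harvested late or left waiting typically show lower ribosomal protein transcripts and higher HSP12 and HSP26, even with excellent RINs. This becomes the leading explanation if all five are displaced in the same direction.

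The other good candidates are aneuploidy and petites. Plot each outlier's expression relative to its replicates along the genome, where an extra chromosome in a haploid appears as a roughly twofold block. Streak the stocks on YP glycerol, where petites won't grow.

Relabel samples only when the reads establish their genotype, and confirm the stocks by junction PCR. Exclude mixtures, diploids, aneuploids and petites, but note any that recur in one genotype, since the deletion may favor them. Rerun the analysis with harvest day and mating type as covariates, provided neither is confounded with genotype. Keep unexplained outliers, and report results with and without them.

If any group falls below four isolates, regrow replacements from verified single colonies, harvesting at an OD600 of about 0.5 alongside a few good isolates to link the batches.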